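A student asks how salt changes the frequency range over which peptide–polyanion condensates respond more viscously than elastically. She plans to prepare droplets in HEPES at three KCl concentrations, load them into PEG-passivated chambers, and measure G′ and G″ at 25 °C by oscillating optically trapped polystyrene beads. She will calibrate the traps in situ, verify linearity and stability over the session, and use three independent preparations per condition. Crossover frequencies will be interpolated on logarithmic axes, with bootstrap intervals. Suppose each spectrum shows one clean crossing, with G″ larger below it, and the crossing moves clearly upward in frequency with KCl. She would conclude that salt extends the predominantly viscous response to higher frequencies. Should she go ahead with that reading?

An oscillated bead reports the amplitude and phase of its motion relative to the trap, so the question is whether anything besides condensate relaxation could move the crossing with salt. KCl can change the dense phase's refractive index and therefore trap stiffness. Because the trap itself acts as a spring, a wrong stiffness could distort the apparent elasticity. Calibration in situ addresses this, and any remaining error that scales both moduli equally leaves their crossing unchanged.

Droplet boundaries could also contribute, since interfacial tension supplies a restoring force and nearby glass adds drag. For beads within the droplet interior, however, these effects should be modest, and wall drag largely scales both moduli together. A dominant capillary spring would tend to make the response look elastic at the lowest frequencies, whereas these spectra are viscous there and cross only once. Peptide adsorption to polystyrene is plausible, but it mainly couples the bead to its surroundings, as the analysis assumes.

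Ageing, evaporation or excessive driving could shift a spectrum without any direct effect of salt, but the stability and linearity checks weigh against them. Salt may also change the concentration of polymer in the droplets. That is part of its effect on the material, and her conclusion makes no claim about molecular mechanism. Nor does she need a single relaxation time, because G″ exceeding G′ directly defines a predominantly viscous response. If salt had no effect on that balance, the crossings should coincide within their uncertainty.

The risk that an artefact explains this clear shift appears low. She can go ahead as planned and conclude with good confidence that KCl extends the predominantly viscous response to higher frequencies over the conditions measured.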